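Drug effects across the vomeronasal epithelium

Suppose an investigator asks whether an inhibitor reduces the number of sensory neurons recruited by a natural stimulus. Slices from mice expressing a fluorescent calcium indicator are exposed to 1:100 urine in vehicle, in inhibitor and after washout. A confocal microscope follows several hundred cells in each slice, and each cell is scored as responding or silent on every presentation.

Stimulus choice follows from what is measured. When partial block is measured in one voltage-clamped neuron, urine's few picoamperes are too close to noise, and the rare apical cells giving about 500 pA to 10 nM estradiol disulfate (E1050) are worth seeking. This experiment counts fluorescent responders and measures no current, so urine's broad activation is an advantage.

Proceed with urine. Apply one response threshold throughout, calculate the responding fraction of viable cells in each condition, and compare conditions within slices. Check recovery on washout, and treat animals as the independent replicates.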